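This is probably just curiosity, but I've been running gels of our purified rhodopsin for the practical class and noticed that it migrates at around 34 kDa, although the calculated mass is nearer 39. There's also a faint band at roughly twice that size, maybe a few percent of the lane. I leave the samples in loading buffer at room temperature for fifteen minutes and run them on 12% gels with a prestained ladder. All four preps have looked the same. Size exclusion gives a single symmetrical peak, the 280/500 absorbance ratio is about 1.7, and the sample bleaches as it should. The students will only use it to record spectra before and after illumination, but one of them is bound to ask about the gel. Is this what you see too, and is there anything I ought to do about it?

That is the normal pattern for rhodopsin, and you needn't change anything. An absorbance ratio of 1.7 indicates essentially pure, properly folded pigment, and the symmetrical peak and normal bleaching agree.

When a student asks, there are two things to explain:

- The main band runs fast because hydrophobic membrane proteins bind SDS differently and unfold less completely than the soluble proteins in the ladder. Rhodopsin typically appears in the mid-30s, and prestained markers are only approximate anyway.
- The faint upper band is almost certainly a dimer, which rhodopsin readily forms in SDS. With a single peak on size exclusion, it most likely arises during sample preparation, and a few percent won't affect the spectra.

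Keep loading at room temperature, since boiling drives rhodopsin into oligomers and aggregates that barely enter the gel. If you have a spare lane, running a boiled sample beside the usual one makes a nice demonstration that a gel reflects how a protein was handled as well as its mass.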